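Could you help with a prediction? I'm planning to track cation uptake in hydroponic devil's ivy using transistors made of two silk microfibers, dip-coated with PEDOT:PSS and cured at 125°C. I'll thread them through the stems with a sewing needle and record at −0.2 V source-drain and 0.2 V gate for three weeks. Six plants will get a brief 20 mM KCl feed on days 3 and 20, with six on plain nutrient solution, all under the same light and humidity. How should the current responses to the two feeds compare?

The straightforward expectation is two similar responses. As the added potassium travels up in the transpiration stream, the cation concentration around the fibers rises. The positive gate drives cations into the PEDOT:PSS channel and dedopes it, so the magnitude of the drain current falls, then recovers as the pulse clears. The same feed under the same light and humidity should do much the same on both days.

What could undo this is the stem's reaction to three weeks of implantation. If tissue died around the fibers or callus sealed them off from the sap, the day 20 response would be smaller and slower. That would take substantial damage or an effective barrier to small ions, and neither is likely here. A sewing needle leaves a narrow track, and devil's ivy has many scattered vascular bundles, so most transport continues undisturbed. Silk and cured PEDOT:PSS are generally well tolerated, and the fine, flexible fibers move with the stem. Your voltages are also far too low to split water. A thin layer of healed cells may form, but potassium diffuses across tens of micrometres of wet tissue in roughly seconds to a minute, which is short compared with uptake from the roots. By day 3, the immediate wound response should also have subsided.

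Some baseline drift is normal, so express each response as a fractional change from the current just before that feed and compare it with the plain-nutrient plants over the same hours.

The straightforward expectation holds. Both feeds should produce a clear drop in current magnitude, with broadly similar relative size and timing on days 3 and 20, while the controls show no corresponding drop.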